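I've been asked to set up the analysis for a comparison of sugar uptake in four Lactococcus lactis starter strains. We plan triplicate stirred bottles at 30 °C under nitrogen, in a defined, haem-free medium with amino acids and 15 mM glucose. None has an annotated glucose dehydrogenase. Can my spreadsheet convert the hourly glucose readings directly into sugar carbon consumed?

I would be assigning an entire loss to one process, which exaggerates it if another route shares the work. In aerated Burkholderia, glucose can become gluconate and linger outside the cells, even when no glucose dehydrogenase is annotated. So the gene list settles nothing.

That oxidation needs somewhere to send its electrons, though, normally a respiratory chain ending in oxygen. My bottles have no oxygen, and these cells will be living by fermentation, importing glucose and turning it mainly into lactate. The competing route is absent.

I'll use the ordinary calculation, six times the fall in glucose, and compare the strains across their triplicates.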